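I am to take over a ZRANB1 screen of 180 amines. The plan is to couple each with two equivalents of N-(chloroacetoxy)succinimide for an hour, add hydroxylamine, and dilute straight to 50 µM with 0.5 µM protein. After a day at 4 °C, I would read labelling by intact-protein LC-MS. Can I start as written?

Nothing separates the synthesis from the assay, so everything I add goes forward. Sensitive measurements often read low when they inherit material from an earlier stage. DNA extracted from cat faeces is like this: inhibitors come through with it, delay the PCR and make infected animals look clear.

My passenger is hydroxylamine, and the thing I need to see is the protein. If its spectrum fades, the adducts fade too, and I could discard useful fragments. As it happens, ZRANB1 is known to lose signal with this quench, perhaps because it is destabilised. A tolerant relative would be no reassurance, since even OTUD7A and OTUD7B differ.

So I will first give my construct the full incubation with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, and compare absolute intensities. If hydroxylamine depresses the signal and the unquenched blank is largely unmodified, I will drop the quench. That leaves at most 50–100 µM ester, so I will measure background in reagent-only wells, discard multiple labellers and retest hits after purification.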